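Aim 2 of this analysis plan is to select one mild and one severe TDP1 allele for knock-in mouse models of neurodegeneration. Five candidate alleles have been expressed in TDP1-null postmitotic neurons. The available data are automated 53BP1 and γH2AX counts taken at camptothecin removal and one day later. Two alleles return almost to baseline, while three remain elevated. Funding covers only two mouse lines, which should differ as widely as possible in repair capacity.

Allele selection will wait for neutral comets on all five candidates, wild type and empty vector. The apparently mild alleles matter most, because a genotype can lose both linked markers while retaining more breaks than one whose foci persist. Using unsaturated tails and scoring dying cells separately, we will calculate treated minus control mean tail moment at 24 hours in at least three independent experiments. The lowest and highest candidates will be chosen, provided that they are distinguishable. Support for such reversals is narrow, so parallel staining at the same dose will test whether they occur in these neurons.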